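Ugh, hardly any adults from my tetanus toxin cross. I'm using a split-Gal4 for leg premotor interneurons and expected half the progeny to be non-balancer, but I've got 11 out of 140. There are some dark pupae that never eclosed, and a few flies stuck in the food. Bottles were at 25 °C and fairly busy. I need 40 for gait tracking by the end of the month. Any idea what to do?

Most likely tetanus toxin is killing or crippling your experimental class. You expected about 70, and dark pupae and stuck adults suggest flies too uncoordinated to eclose or walk free. Crowding makes that worse, and expression outside your target neurons may contribute.

Open a few dark pupae. Fully formed adults without balancer markers point to failed eclosion in the toxin class, whereas dead balancer flies too would implicate culture conditions.

Given the deadline, I'd do these together:

- Scale up now. At this yield, 40 flies takes about 500 progeny, so aim for 1,000 to cover poor walkers. Flip parents every two days.
- Move pupae onto damp filter paper, then keep adults on firm food in horizontal vials. Treat controls identically, ideally using inactive toxin.
- Cross the split to UAS-GtACR1 as a fallback. Feed adults about 0.5 mM all-trans-retinal for three days in darkness, then silence with green light during tracking, alongside illuminated controls.

GtACR1 may give the better experiment anyway, since toxin survivors could be the weakest expressers or have developmental defects. If uncrowded cultures still yield little, check the split with GFP for motor neuron expression.

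Don't count on temperature-sensitive Gal80, because it won't repress the usual p65 or VP16 split activation domains.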